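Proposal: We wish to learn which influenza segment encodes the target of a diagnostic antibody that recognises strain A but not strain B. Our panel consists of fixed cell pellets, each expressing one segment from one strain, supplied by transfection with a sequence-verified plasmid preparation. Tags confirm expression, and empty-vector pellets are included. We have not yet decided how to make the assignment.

Review: This resembles mapping with reassortants, where a trait is credited to whichever segment a sample is said to contain. That inference can fail when the sample is a propagated population known only through a few markers. Reassortants cloned by limiting dilution and typed by digests can hold both parental versions of a segment, probably from multiple founding particles, and often carry unnoticed mutations.

Your pellets, though, each received one segment of known sequence. There was no mixed infection to contribute a second version, and no viral passage in which variants could accumulate. Further cloning or sequencing would add nothing.

Simply stain the panel in parallel and compare each A pellet with its B counterpart and the empty vector. Assign the target to the segment whose A version stains while its expressed B version does not.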